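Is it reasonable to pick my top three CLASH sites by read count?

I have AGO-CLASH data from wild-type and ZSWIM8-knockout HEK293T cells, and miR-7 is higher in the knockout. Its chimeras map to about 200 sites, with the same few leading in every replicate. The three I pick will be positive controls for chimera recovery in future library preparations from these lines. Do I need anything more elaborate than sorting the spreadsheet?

Sorting is fine. Counts mislead when you are seeking mammalian sites that trigger miRNA degradation, because ordinary targets produce most chimeras. That search calls for filtering on pairing architecture and conservation of both paired segments, then ranking by the energy of 3′ pairing alone, although labs report mixed success and hits need checking by deletion.

Your controls only need to be recovered reliably, which is what consistently high counts indicate. Take the three most abundant uniquely mapped sites after removing PCR duplicates, and verify that they reappear in your next preparation.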